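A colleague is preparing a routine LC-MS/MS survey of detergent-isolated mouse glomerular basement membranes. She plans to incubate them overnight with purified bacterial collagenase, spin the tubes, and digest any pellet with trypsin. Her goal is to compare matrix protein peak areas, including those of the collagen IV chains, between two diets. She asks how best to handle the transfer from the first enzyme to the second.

The transfer needs one important change: she should keep the liquid. Taking only the pellet discards the collagen IV that collagenase has released.

She should treat the whole mixture with 10 mM DTT for 1 hour at 37°C, then with 50 mM iodoacetamide for 15 minutes at room temperature. Trypsin follows overnight at 37°C. After checking by centrifugation and microscopy that nothing insoluble remains, she can desalt it all and run a tryptic search.

She should expect to detect collagen IV. Collagenase spares non-collagenous domains, which yield searchable peptides, and in whole digests of human retinal vascular basement membranes the protein remains a leading signal. Its rank in mouse glomeruli could differ, and the chain composition is different too. She therefore needs pilot replicates to establish chain ratios and the share, calculated as collagen IV area divided by total matrix area. That share may understate true content.

If the pilot gives a strong signal, she should process both diet groups identically as whole digests and go ahead with the comparison.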